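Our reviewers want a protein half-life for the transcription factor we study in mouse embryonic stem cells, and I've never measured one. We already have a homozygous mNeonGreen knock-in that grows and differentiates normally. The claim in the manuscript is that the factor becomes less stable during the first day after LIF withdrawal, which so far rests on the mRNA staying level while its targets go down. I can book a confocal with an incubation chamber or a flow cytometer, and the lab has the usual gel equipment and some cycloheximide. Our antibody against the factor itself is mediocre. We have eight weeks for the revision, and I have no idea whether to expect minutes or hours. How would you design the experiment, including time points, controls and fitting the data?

I'd run a cycloheximide chase by flow cytometry, comparing cells in LIF with cells 24 hours after withdrawal. Flow is quantitative and bypasses your antibody.

1. Pilot in week one with 50 µg/ml cycloheximide, sampling at 0, 15, 30, 60, 120, 240 and 360 minutes. Then choose six or seven points spanning two half-lives if possible, staying within about six hours to limit toxicity.
2. Stagger additions and harvest together. Keep cells cold and record 10,000 live singlets per sample.
3. Include untagged cells for autofluorescence, vehicle controls, and cycloheximide plus 10 µM MG132 to test proteasome dependence.
4. Run three or four independent experiments by week five, matching cell density and adding a 12 hour withdrawal if practical.
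5. Subtract autofluorescence from each median, normalize to time zero and fit an exponential. Half-life is ln(2) divided by the decay constant. Compare log half-lives, paired by experiment, and report their ratio with a confidence interval.
6. Confirm by anti-mNeonGreen blot of time-matched samples, normalized to total protein, that the full-length fusion decays similarly in both conditions. Most GFP antibodies won't recognize it. Start during the pilot and look for free tag near 27 kDa, since some fusions leave a fluorescent remnant that inflates the half-life. If the full-length band falls faster than fluorescence, fit the band instead.

If decay takes minutes, rely on blots, since fluorophore maturation distorts the curve. If it outlasts the chase, use pulsed SILAC through a proteomics facility.

Falling targets could also reflect lost activity, so be ready to revise the claim if the half-lives match.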